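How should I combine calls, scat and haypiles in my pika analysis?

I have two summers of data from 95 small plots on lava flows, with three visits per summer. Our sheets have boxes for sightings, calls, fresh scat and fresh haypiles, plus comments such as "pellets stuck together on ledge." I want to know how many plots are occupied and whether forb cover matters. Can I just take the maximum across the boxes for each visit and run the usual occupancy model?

That would probably give you too many occupied plots, too much change between summers, and possibly too weak a forb effect. Old sign gets judged fresh, and even a real pika's call can be wrongly placed inside a plot. Three signs that each err on 3% of visits to empty plots produce a false record on nearly one such visit in ten. Separating signs without allowing errors barely helps, and discarding scat loses what is often the most detectable sign.

1. Keep a 0/1 record for every sign, plot and visit. Enter zero for old sign and calls not clearly inside.

2. Use the comments to grade every detection under fixed rules. This is the crucial step. Confident sightings, fresh mucus-bound scat (stuck, stacked, perched or clustered), and fresh scat with a fresh haypile in the same survey are unambiguous. Other fresh scat, haypiles alone and calls are ambiguous. Scat therefore contributes to both grades.

3. Assign each plot one state per summer, z ~ Bernoulli(ψ), with logit(ψ) = a + b·forbs.

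4. Give each sign its own true rate p and false rate f, using y_s ~ Bernoulli(z·p_s + (1−z)·f_s). Set f = 0 for unambiguous detections. That forces z = 1, and these known occupied plots make the two rates separable.

5. Put logistic regressions on each sign's p and f. With 95 plots, use very few covariates, perhaps just season for calls.

6. Fit by MCMC and do posterior predictive checks for each sign. Report overall detection, 1−∏(1−p_s), and overall false detection, 1−∏(1−f_s).

7. Refit with f at zero, with pooled signs, and with stricter confirmation, comparing occupancy and b. In particular, try removing the scat-plus-haypile rule, which is expert opinion.

The model assumes independent signs given occupancy and error-free confirmations. If you have few confirmations, simplify and vary the priors. Rates differ among regions, so estimate your own, and remember that without known occupancy, differences among fits show sensitivity and cannot prove accuracy.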